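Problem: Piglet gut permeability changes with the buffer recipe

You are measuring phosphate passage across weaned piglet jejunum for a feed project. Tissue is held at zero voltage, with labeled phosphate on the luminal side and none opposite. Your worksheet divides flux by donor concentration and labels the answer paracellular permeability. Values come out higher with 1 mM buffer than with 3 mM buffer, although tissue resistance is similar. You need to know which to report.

Likely cause: Both values may include transport through cells. A saturated carrier contributes a nearly constant flux, which looks like greater permeability when divided by a smaller concentration. Low expression, voltage clamping and steady tracer accumulation cannot rule this out.

Remedy: The first two steps matter most.

1. Mount neighboring pieces at the same donor concentration, C. Measure absorption, Jab, in one. In the other, move both phosphate and tracer to the serosal bath, leaving the luminal bath phosphate-free, to measure Jba. Purely passive fluxes should agree at zero voltage.

2. Where absorption is greater, report P ≈ Jba/C and estimate active flux as Jab − Jba. The worksheet overstated P by Jab/Jba. Relabel old runs lacking a reverse partner as apparent total permeability.

3. For future work, start near 0.1 mM to examine carriers and near 70 mM to examine diffusion. Use pH 6 Ringer to limit calcium phosphate precipitation.

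4. Tune those levels with Jab = Vmax·C/(Km + C) + P·C. At saturation, the difference from step 2 approximates Vmax, and the routes contribute equally around Vmax/P. Reducing the active share below a tenth takes roughly nine times that concentration. Check symmetry there with a confidence interval on Jab/Jba.

5. Obtain an independent estimate from dilution potentials. Apply low-NaCl solution followed by high-phosphate solution to one face, then repeat on the other. Subtract liquid junction potentials, derive permeability ratios with the Goldman–Hodgkin–Katz equation, and make them absolute using resistance. Mouse ileum should outpace mouse jejunum at 0.1 mM if your rig detects active transport, but pig segments may rank differently.

Cautions: These starting concentrations rest on limited mouse evidence, so repeat the directional check for each pig segment and pH. Crushed edges or transcellular secretion inflate Jba. Naming the carrier requires inhibition or knockout. The unnaturally high 70 mM level can introduce osmotic and electrical gradients and cannot establish the passive share in a feeding piglet.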